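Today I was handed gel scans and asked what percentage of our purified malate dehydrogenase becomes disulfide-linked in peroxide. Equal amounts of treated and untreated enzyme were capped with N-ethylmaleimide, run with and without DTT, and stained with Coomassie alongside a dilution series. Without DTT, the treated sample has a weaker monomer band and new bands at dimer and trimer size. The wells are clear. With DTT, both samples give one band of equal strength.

Can I take the weaker monomer at face value? I would hesitate on a Western, where reversible oxidation can keep an antibody from recognizing protein that is still at monomer size. Recovery with DTT would then be ambiguous, and I would need to separate first and reduce afterwards on a diagonal gel.

These gels were stained with Coomassie, though. Dye binding needs no epitope, so oxidized monomer will show up wherever it runs. The enzyme is pure, which lets me assign the upper bands to it, and their collapse in DTT supports disulfide linkage. Ordinary densitometry will do.

I will subtract local background, confirm from the dilution series that the bands are in the linear range, and integrate each non-reducing lane. The linked fraction is (dimer + trimer)/(monomer + dimer + trimer). Stain tracks mass closely enough that this already gives the share of subunits, without multiplying by two or three. I will check that lane totals agree, as I always do, and send back the treated and untreated percentages.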